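When does a sodium channel need its anchor? Detach Nav1.8 with a peptide in resting sensory neurons, and little changes. Sensitise the neurons, and the same peptide lowers conductance, probably because anchoring protects newly delivered channels. Something dispensable at rest can matter greatly under challenge.

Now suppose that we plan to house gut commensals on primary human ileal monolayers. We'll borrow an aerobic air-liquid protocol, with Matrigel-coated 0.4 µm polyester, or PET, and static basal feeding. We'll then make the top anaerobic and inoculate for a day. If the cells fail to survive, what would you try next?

Think of aerobic culture as the resting neuron, and anoxia with bacteria as sensitisation. The overlooked requirement may be the surface beneath the cells, and we could wrongly decide that ileum can't tolerate these organisms.

We know that colonic monolayers on this membrane look healthy in air yet break down in anaerobic coculture. For ileum that's only a suspicion, so test the colonic remedy: 8 µm PET with a thin collagen I film, since big pores alone fail. Anchor it with plasma, aminosilane and glutaraldehyde. Gel neutralised 1 mg/mL collagen, dry at 40 °C for at least five hours, rinse, and add Matrigel. Take both supports through the entire exposure and image whole membranes. If we're right, the composite should keep its cells while the standard insert loses them.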